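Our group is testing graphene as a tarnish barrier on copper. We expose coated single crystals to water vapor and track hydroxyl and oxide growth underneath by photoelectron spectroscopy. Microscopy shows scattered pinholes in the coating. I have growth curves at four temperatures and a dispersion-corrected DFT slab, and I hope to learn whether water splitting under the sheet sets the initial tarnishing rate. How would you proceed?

I would calculate everything under two assumptions, because graphene binds weakly to copper and your measurements don't locate it over the reacting atoms. Lateral placement of a film can alter a barrier by many tenths of an electronvolt. The size for your system is uncertain, and this comparison will check it.

Starting from your slab, make one series with all graphene coordinates free, noting any sliding. Make another with each carbon's x and y locked and z free. Let adsorbates and upper copper layers relax throughout. Simply freezing the coating would keep it from rising over water and probably inflate the repulsion.

Within each series, find nudged elastic band paths for entry at a pinhole, splitting and hydrogen escape. Use uncoated copper as a reference. Then build two kinetic models without exchanging energies between them, and scale each step's forward and reverse constants together.

If entry controls growth in both, even a large disagreement over splitting leaves your conclusion intact. If splitting matters in either, present both predictions beside your growth curves.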